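A pharmacologist would naturally assume that cells with a weakened DNA-methylating enzyme are simply more sensitive to demethylating drugs. Yet other drugs can wake their silenced genes without removing methylation, probably because the truncated enzyme is also bad at gathering repressors.

An enzymologist might equally assume that mutating a membrane protease's active site removes only cleavage. It can also remove protective binding to a partner, whose decline is then wrongly traced to lost cleavage. Both tools are less selective than their labels suggest.

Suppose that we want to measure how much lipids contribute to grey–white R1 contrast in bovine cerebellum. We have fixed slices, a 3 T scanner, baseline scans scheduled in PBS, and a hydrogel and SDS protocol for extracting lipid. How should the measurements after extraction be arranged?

Extraction is another supposedly selective tool, and its side effects will be booked to its target. Lipid here corresponds to methylation or cleavage, and tissue density to the overlooked binding. Cleared human brain expands up to threefold in volume, which probably weakens non-lipid contrast. Bovine slices may do so too, making lipids seem all-important.

A featureless cleared slice is thus insufficient evidence. Scan after washout in PBS, then again once volume and rates have levelled off in 47.5% thiodiethanol. This restores human tissue to about its initial size and can bring back some contrast. Check both outcomes in cerebellum, measuring grey and white volumes throughout. Because the solvent also changes relaxation, scan a vial alongside, and give both results without treating either as purely lipid.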